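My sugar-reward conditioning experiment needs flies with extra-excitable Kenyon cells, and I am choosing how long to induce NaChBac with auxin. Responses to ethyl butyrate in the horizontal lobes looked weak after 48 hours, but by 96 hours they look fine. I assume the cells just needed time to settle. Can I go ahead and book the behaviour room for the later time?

Wait until you have measured firing at 96 hours. Lobe calcium can bounce back while NaChbac-expressing Kenyon cells remain almost unable to spike. Patch about ten somata in vivo, plus ten from auxin-fed flies without the channel. From −60 mV, inject −40 to +100 pA in one-second, 10 pA steps, and tally only narrow spikes. Failing that, compare mean odour-evoked ΔF/F across all cell bodies, keeping the quiet ones. Book the room if equal currents yield extra spikes. If firing falls, switch activators and repeat the check.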